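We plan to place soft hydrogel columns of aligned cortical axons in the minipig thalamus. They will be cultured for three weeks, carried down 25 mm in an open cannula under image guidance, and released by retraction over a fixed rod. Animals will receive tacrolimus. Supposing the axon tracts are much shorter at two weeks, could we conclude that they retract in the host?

Your cannula travels mouth first through tissue with a deformable load inside. An advancing tube can take in the material ahead of it, which then rams the contents against the back stop.

In your case, brain could press the axons towards the rod, and tracts shortened on the day of surgery would be scored as having retracted. This can happen in rats with a bore of just 420 µm. For pigs and your hardware it is a suspicion, which you can check by euthanising a few animals immediately and comparing thick, cleared slabs with preimplantation images. Shortening already present then would point to delivery.

I would cover the loaded cannula with a sterile, close-fitting polymer sheath, sealed at the end. Trim the seal to 0.5 mm and make three lengthwise cuts through it, then adjust it in gel until it withstands your full 25 mm descent but tears easily when pulled. At the target, clamp the cannula, draw the sheath up to rupture it, and retract both while the rod stays still. Confirm that this delivers full-length tracts before you interpret any later shortening.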